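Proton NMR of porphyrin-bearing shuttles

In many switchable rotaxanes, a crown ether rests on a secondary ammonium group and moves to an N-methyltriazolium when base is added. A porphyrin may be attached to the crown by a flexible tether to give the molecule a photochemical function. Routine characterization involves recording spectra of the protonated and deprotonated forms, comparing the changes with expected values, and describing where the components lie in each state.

For these compounds, expect deprotonation to move the triazolium N–CH₃ downfield by about 0.6 ppm. The upfield change familiar from undecorated crowns gives the wrong sign because it accounts only for shielding by the arriving ring.

The probable difference lies in the starting state. Electrostatic attraction and π-stacking favor a compact dication whose porphyrin already lies against the empty triazolium. When the crown takes over that station, the fold relaxes, and the shielding lost can exceed the shielding gained. Analyze the spectra in the following order.

1. Consider what the porphyrin can touch in each state. Long alkyl spacers can double back, and short tethers can turn.
2. Locate the ring using other protons. Transfer to the triazolium shifts its C–H by about +1.5 ppm and the adjoining CH₂ by about +0.7 ppm, while the methylenes around the former ammonium shift by about −1.2 ppm. This pattern establishes switching even though the methyl moves downfield.
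3. Deprotonate an analogue without the porphyrin and see whether the upfield response returns. In the porphyrin compound, changes of 0.1–0.4 ppm far from both stations are further signs of folding.
4. When a geometry is required, search the conformers of both states several times, for example with CREST and GFN-xTB. Retain closed, half-open and open families, distinguished by solvent-accessible surface area and contacts at zinc.
5. Calculate G = E(gas, DFT) + G(thermal) + ΔG(solvation), since the thermal and solvent terms can change the ranking. Normalize the weights exp(−ΔG/RT) to obtain populations, and verify that the populated structures account for the shifts.

This expectation comes from a narrow family of compounds, and its explanation relies mainly on implicit-solvent calculations. Treat the direction as firmer than the magnitude or mechanism. Rigid designs that prevent contact should behave conventionally, and other aromatic pendants need their own controls.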